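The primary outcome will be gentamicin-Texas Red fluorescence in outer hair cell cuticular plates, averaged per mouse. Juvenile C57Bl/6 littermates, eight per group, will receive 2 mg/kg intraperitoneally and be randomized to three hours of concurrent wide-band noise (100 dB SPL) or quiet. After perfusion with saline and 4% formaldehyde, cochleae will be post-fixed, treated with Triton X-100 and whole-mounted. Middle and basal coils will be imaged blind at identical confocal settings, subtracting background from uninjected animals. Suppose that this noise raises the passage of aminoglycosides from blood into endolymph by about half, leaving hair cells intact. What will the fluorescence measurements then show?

Outer hair cells take up aminoglycosides mainly from endolymph through their transduction channels and clear them slowly, so fluorescence at three hours should reflect cumulative exposure. An increase could be hidden if uptake were already saturated in quiet animals. However, 2 mg/kg is a tracer dose, roughly fiftyfold or more below the gentamicin doses used to damage mouse cochleae. Plasma concentrations should reach a few micromolar at most, and endolymph concentrations will be much lower, leaving the entry route well short of capacity. Three hours is also short compared with retention in hair cells, so they should still be accumulating tracer. With the cells intact, more drug in endolymph should mean more drug inside them.

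We will compare background-subtracted means with the mouse as the unit, reporting the noise-to-quiet ratio and its confidence interval for each coil. Cuticular plate fluorescence should be higher in noise-exposed mice in both middle and basal coils, at roughly 1.5 times the quiet value if uptake follows delivery proportionally.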